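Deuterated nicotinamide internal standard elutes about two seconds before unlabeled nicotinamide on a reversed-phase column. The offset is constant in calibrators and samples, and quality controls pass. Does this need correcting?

No, this is a normal deuterium isotope effect. Deuterated compounds often elute slightly earlier on reversed phase, and a constant two-second offset with passing quality controls is fine. Just make sure the integration windows cover both peaks fully. If you move to a new matrix, recheck matrix effects, since slightly separated peaks can experience different ion suppression.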